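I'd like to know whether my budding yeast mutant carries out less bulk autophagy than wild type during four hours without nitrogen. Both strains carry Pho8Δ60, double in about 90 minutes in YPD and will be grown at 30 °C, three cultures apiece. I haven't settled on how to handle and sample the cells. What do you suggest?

You will be inferring a rate from accumulated product, which is risky if product disappears along the way. In activated T cells, for instance, labelled mitochondrial protein is cleared during a warm wash, making synthesis look low. Pho8Δ60 can likewise miss autophagy in fed yeast, probably because growth dilutes the activated enzyme.

That requires cells to keep multiplying while the signal forms. Yours will be without nitrogen and will barely divide, whatever their earlier pace, so the enzyme can build up.

Use the standard starvation assay. Grow the cultures to log phase, take a starting sample, wash into nitrogen-free medium and harvest four hours later, allowing 15–20 OD units per sample. Normalize activity to protein, subtract each culture's starting value, and compare the increases between strains.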